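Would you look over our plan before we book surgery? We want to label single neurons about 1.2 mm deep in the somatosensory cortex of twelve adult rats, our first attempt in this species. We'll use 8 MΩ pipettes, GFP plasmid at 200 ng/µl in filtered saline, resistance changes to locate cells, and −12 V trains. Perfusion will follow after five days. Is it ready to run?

One ingredient has been picked for where the tip rests, although it will also reach where the cargo goes. Once a cell is permeabilised, an outside-type solution can mix with its cytoplasm and may upset the gradients it depends on. That idea is untested, and some preparations, such as tadpoles, cope well.

For you the ingredient is saline. In mouse cortex it allows normal detection but almost no plasmid labelling. I can't say that rats behave alike, but I suspect it, and you could finish twelve apparently smooth surgeries before finding out.

I would start with potassium gluconate internal solution, the default for mice. Use 125 mM potassium gluconate with 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Go no further than an 8–10% increase in resistance, and pulse quiet cells with current to check that they spike. Run two or three rats first. Book the remainder if their sections show labelled neurons at the positions you logged.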